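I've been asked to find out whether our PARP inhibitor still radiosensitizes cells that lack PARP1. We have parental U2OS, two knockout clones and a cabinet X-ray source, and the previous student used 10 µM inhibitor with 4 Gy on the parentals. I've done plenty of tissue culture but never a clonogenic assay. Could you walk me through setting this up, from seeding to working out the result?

Compare inhibitor with vehicle across radiation doses in all three lines. First confirm the knockouts by blot and pilot plating efficiency and drug toxicity. I'd try 1 µM for an olaparib-like compound, since 10 µM may kill alone.

Seed single cells in triplicate six-well plates, roughly 300, 600, 2,000 and 6,000 for 0, 2, 4 and 6 Gy. After overnight attachment, add drug or matched DMSO, irradiate an hour later, and replace the medium after 24 hours. At 10 to 14 days, fix with methanol, stain with 0.5% crystal violet and count colonies of at least 50 cells.

Divide colonies by cells seeded, then by the matching unirradiated value. Across three independent experiments, fit linear-quadratic curves and divide the vehicle dose giving 10% survival by the inhibitor dose. Ratios consistently above one in both knockouts indicate PARP1-independent sensitization.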